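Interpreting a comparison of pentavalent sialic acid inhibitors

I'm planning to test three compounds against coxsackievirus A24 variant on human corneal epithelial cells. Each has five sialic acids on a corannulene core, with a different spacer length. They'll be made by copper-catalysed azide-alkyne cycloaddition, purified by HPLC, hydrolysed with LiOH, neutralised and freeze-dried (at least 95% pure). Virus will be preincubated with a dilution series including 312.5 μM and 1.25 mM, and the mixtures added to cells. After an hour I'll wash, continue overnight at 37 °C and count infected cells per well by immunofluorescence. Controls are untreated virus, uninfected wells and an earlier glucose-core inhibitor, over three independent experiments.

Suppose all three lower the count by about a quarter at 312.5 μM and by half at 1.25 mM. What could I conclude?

Let's follow the compound from the flask to the cell count. Copper enters at the click step, but HPLC should remove most of it. Hydrolysis comes afterwards, so lithium can survive neutralisation and freeze-drying unless we use an exchange resin or desalt. Five counterions would give about 6 mM lithium at the top dose, plus any excess salt. That is a small osmotic addition, present on the cells for only an hour. Salt could also inflate the weighed mass, but a modest concentration error would leave us in the millimolar range.

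Next, the compound meets the virus and both go onto the cells. Could we be counting fewer infected cells because we have killed some? To explain the result, we'd need to lose or disable about half the cells at 1.25 mM. The aromatic core is hydrophobic, but it carries five charged sugars that should limit membrane entry, and we wash after an hour. Damage on that scale is unlikely, and losing half the monolayer would be evident in the images. A nuclear count in the same wells would document this.

The wash then removes free compound and unattached virus, so our overnight count mainly reflects what attached or entered during that hour. Simple saturable inhibition with a midpoint of 1.25 mM predicts 20% inhibition at 312.5 μM, close to the quarter we see.

We can conclude that all three are weak inhibitors of infection, with half-maximal inhibition at roughly 1.25 mM, consistent with competition for sialic acid binding during attachment. Spacer length makes no detectable difference over the range tested. Since that dose supplies 6.25 mM sialic acid residues, we have no sign of a strong multivalent gain. The glucose-core inhibitor run alongside will tell us whether the corannulene design is better or worse than the earlier one.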